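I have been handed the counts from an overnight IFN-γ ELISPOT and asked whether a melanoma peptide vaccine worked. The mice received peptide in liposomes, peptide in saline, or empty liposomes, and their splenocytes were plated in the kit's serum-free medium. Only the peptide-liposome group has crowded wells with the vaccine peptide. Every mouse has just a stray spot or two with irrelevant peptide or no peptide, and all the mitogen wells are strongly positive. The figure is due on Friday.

Most people would subtract each animal's no-peptide count from its vaccine-peptide count and compare the groups. Is there any reason for me to do otherwise?

One group standing out in kit medium makes me pause. Serum-free formulations can contain proteins, and one immunization may prime cells that react to them while the other groups stay clean. That can pass for activation in vivo and distort the subtraction. I would expose it by splitting each animal's cells between kit medium and base RPMI without serum or albumin, which is adequate for a 24-hour assay.

However, the medium is in every well, so cells responding to it would also make spots without peptide. My no-peptide wells are nearly empty in every mouse, including the strong responders themselves. The medium is not producing these spots, and I have no reason to repeat the plate.

I will average the replicates, subtract background for each mouse, plot the individual values and compare the groups as usual. I can describe the signal as peptide-specific recall.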